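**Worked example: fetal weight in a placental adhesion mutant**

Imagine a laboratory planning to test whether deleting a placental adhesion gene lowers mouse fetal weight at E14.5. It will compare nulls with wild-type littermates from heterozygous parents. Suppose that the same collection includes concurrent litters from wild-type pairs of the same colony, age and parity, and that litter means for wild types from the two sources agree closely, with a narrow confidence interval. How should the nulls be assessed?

Littermate controls mislead when they are abnormal along with the mutants. This happens in one Dio3 line on C57BL/6J, where intercross fetuses of all genotypes are underweight at E14.5 and the deficit appears only against offspring of wild-type parents. How far that pattern extends to other genes is unsettled, which makes a matched wild-type cross a sensible starting point in similar lines.

Here that comparison is already part of the example. The two sets of wild types agree on the relevant measurement, at the relevant age, with enough precision to exclude a meaningful shared deficit. The littermates are a sound baseline for E14.5 weight.

The ordinary analysis therefore applies. Weigh the fetuses without knowledge of genotype. In each litter that contains both groups, subtract the mean wild-type weight from the mean null weight. Average these differences across litters and calculate a confidence interval, counting each litter once. No further control breeding is needed, and the laboratory should report this estimate as the effect of the deletion on fetal weight at E14.5.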